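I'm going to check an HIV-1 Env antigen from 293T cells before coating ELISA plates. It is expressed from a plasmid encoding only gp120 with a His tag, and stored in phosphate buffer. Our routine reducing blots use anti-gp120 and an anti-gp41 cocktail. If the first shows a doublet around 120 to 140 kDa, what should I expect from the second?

Reading a doublet by which antibodies it binds can be risky, because a probe may recognise a fragment and overlook its parent. With particles carrying full-length Env, anti-gp41 cocktails can miss uncleaved gp160 near 140 kDa, which then passes for gp120.

For that to happen, there must be a precursor containing gp41 to overlook. Your plasmid encodes no gp41, so the cells can make neither that subunit nor gp160.

Expect a blank cocktail blot, including at 41 kDa, and take it at face value. Both specific bands would be forms of gp120, most likely differing in their sugars. Record them that way and go on to coat your plates.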